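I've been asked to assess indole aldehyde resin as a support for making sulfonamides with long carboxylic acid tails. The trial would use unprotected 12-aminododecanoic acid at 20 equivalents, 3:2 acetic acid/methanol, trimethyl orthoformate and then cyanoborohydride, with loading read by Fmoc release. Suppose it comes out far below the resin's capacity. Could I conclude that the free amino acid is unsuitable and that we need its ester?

I would be judging a substrate from a mixture in which a supposed assistant can also react. If something added to destroy water diverts either partner, the outcome looks just like a substrate that won't condense. The assay counts what is attached and can't tell me why the rest is missing.

Protonation by acetic acid would be the tempting story. But the orthoformate might be removing amine, or acetalising the aldehyde. Those are only candidate explanations, though its poor showing in this system is known. My trial would understate what the free acid can do, and commit us to needless esterification and hydrolysis.

So I couldn't draw that conclusion. Direct loading works in this solvent, and abundant 3 Å sieves give around triple what orthoformate does. A fair trial uses 5 g of sieves for 150 mg of resin in 5 mL of dry methanol, with the amino acid predissolved in 7.5 mL of acetic acid. I'll shake for 18 hours at 37 °C, remove the sieves, and reduce for 18 hours with 30 equivalents of NaBH3CN, vented in the hood. Before assaying, I'll wash out all sieve dust, since its weight would depress the reading.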